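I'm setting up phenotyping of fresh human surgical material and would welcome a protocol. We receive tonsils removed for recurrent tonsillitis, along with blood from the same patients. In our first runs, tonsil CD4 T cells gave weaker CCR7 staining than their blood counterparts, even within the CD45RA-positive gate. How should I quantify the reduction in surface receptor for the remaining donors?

First establish whether there is less receptor. Tonsil cells have been surrounded by much more CCR7 ligand than blood cells, and attached chemokine, CCL19 especially, can keep an antibody off a receptor that is still present. Support for this is limited, comes from mouse clone 4B12, and differs among labs, so your human clone needs its own check.

1. Hold blood T cells on ice with and without CCL19, then stain them cold. If binding is unaffected, you can omit stripping.
2. Otherwise, test ice-cold 0.2 M acetic acid with 0.5 M NaCl for 15, 30, 45 and 60 seconds. Select the first time that rescues the loaded cells' signal while maintaining viability, lineage markers and CCR7 staining of unloaded cells.
3. Process patient samples fresh and cold. Skip any warm rest, during which chemokine can detach and internal receptors can return to the surface.
4. Make an acid tube and a mock tube from both tonsil and blood, each with its own fluorescence-minus-one control. Treating the blood too is what lets you distinguish recovery from damage.
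5. Before adding antibodies, apply the acid for your chosen time, using neutral buffer for the mock. Immediately flood with cold buffered medium and wash twice.
6. Use one antibody mix with viability dye throughout, staining cold if the signal is adequate.
7. In equivalent subsets, subtract background from the median fluorescence to obtain S. Present both values, with 1 − S(mock)/S(acid) as a rough guide to the hidden fraction, and test within donors whether stripping alters the tissue difference.

If tonsil cells climb to the level of washed blood cells, describe their weak staining as consistent with occupancy. Convergence caused by blood cells dimming points to acid damage. If tonsil cells stay lower, use permeabilized staining and mRNA to explore internalization and reduced synthesis, either of which can accompany masking.

Finally, measure tonsil CCL19 to support the explanation. Occupied receptors alone would not show that cells are being retained there.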